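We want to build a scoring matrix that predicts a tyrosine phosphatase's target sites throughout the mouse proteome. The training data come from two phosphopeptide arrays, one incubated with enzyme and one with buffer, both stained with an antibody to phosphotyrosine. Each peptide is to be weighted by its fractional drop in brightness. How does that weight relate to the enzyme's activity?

Let a spot's background-corrected buffer signal be B. Suppose treatment dephosphorylates a fraction d of its peptides, and bound protein hides a fraction m of the remainder. With linear staining, the treated signal is T = B(1 − d)(1 − m), so

loss = 1 − T/B = d + m(1 − d).

Loss therefore measures d only when m is negligible. Both depend on sequence, and replication cannot separate them, so the matrix could learn binding preferences.

Each control supplies missing information. An equally concentrated catalytic mutant removes the enzyme's contribution to d, exposing loss from binding or contaminants. Its m may be larger through substrate trapping, so it can give more hits and cannot simply be subtracted. Anti-enzyme staining reveals retained protein. Stripping both slides before staining (6 M then 3 M urea, 20 minutes each, then water) pushes m toward zero, leaving loss that supports chemical change. HPLC time courses on soluble hits, with a random non-hit and a known substrate, measure product directly.

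Train on losses supported by these checks, and regard any earlier matrix as provisional.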